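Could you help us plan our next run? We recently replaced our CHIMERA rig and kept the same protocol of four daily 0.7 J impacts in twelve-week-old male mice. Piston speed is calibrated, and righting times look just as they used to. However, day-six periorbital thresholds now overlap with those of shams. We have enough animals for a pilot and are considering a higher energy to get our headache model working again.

Your two readouts arise from different processes. Righting delay reflects loss of consciousness, while a lower periorbital threshold reflects sensitization of trigeminal pathways. Impacts over bregma can cause both, but impacts about 5 mm forward can delay righting just as much with little threshold change. A new cradle could introduce that shift despite perfect speed calibration.

Stay at 0.7 J for now. First, put ink on the piston and locate the contact point. If it is off bregma, adjust the cradle and document the head position against external landmarks.

Next, randomize the pilot animals to sham, verified bregma and the unadjusted position, if different. Bregma serves as your positive control. Score grimace around day five, test thresholds on day six and collect trigeminal ganglia for Egr1 around day seven. Brain glial markers alone cannot confirm success.

Finally, fit threshold = sham mean + site effect, obtain a confidence interval for the difference between positions, and power the next run for your chosen position. Placement is only a lightly documented explanation, so investigate the assay if verified bregma hits also fail.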